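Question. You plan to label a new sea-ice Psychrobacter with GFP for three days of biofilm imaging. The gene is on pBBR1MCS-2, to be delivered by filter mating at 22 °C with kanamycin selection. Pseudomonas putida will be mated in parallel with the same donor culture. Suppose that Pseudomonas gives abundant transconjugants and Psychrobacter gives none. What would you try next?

Model answer. A faulty donor is the natural worry, but the Pseudomonas colonies would show that it transfers the plasmid.

What remains assumed is that an element maintained in one organism will be maintained in another. Plasmids borrow much of their copying machinery from the cell, and where the two don't cooperate, successful delivery leaves no resistant lineage. If that applies to this isolate, blank plates would be blamed on inefficient mating, and weeks of adjusting ratios and times would yield nothing.

I would change the replicon. In some Psychrobacter strains pBBR1MCS-2 can't be established, and adding a native plasmid's replication region can overcome this, so replication is the probable barrier. Reports are mixed, and the plain vector serves in at least one strain, which makes a direct test necessary.

I would mate in an empty native-replicon shuttle, such as pPS-BR, alongside empty pBBR1MCS-2. Colonies with only the shuttle would implicate replication, while two failures would send me to selection, restriction barriers and other replicons. Before moving GFP across, I would recover intact plasmid and measure the fraction of colonies still resistant after three days without antibiotic.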